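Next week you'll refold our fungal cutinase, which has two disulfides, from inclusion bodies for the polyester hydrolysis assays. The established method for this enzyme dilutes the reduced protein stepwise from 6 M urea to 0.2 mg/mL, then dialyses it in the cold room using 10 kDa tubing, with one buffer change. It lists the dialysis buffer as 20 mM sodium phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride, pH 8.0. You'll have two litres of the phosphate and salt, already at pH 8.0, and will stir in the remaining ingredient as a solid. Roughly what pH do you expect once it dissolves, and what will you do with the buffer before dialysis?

We need 100 mmol of arginine hydrochloride, about 21 g, for two litres. The free base would push the pH above 10, but the hydrochloride arrives with its alpha-amino group protonated and acts as a weak acid, with a pKa near 9.0 at room temperature. Its carboxyl and guanidinium groups are too far from pH 8 to contribute.

How much acid can our phosphate absorb? Its effective pKa at this salt concentration is about 6.8, so at pH 8.0 it is near the edge of its range, with only 1.2 mM in the acid form. Falling to 7.6 raises that to 2.7 mM, taking up about 1.5 mM of protons. At that pH, 50 mM arginine releases about 1.9 mM. Those nearly balance, so we expect roughly pH 7.5 to 7.6, with a small further effect from the added ionic strength.

Does that drop matter? Our reduced protein has two disulfides to form, and both oxidation and reshuffling depend on thiolate. With cysteine pKa values around 8.5, losing 0.4 to 0.5 units cuts thiolate by more than half. We would not expect outright failure, but slower oxidation could lower the active yield. The protein, at about 10 µM, offers no useful buffering, and changing to more of the same buffer corrects nothing.

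We also have the cold room to consider. The amino pKa rises by roughly half a unit on cooling to 4 °C, while phosphate barely moves. Unadjusted buffer would therefore recover to around 7.8, whereas buffer titrated to 8.0 while warm would climb to around 8.4. The method as quoted gives no temperature for its pH, so we are assuming it means the complete buffer as used.

Trusting the starting pH carries a modest, easily avoided risk of slower refolding. We will dissolve the arginine hydrochloride, expecting about 7.6 on the bench, then chill the buffer and bring it to 8.0 with NaOH, probably a few millilitres of 1 M, using a meter calibrated cold before dialysing as usual.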